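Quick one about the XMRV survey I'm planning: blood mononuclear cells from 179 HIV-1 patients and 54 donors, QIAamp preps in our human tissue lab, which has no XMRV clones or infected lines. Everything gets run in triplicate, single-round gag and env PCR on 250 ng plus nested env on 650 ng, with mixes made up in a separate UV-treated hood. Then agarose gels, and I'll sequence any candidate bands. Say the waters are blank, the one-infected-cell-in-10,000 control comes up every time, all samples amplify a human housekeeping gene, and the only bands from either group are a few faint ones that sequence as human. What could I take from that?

I first ask whether blood cells offer what the assay relies on, namely enough provirus with intact primer sites. Infected cell lines can carry many copies per cell, so the control may flatter sensitivity. Still, 250 ng is roughly 40,000 cells and 650 ng roughly 100,000, in triplicate, so only quite sparse infection should escape. The housekeeping results argue against poor DNA or gross inhibition.

I also wonder about APOBEC editing of primer sites in blood cells, or antiretrovirals suppressing XMRV. Editing would have to defeat both gag and env in essentially every copy, and treatment would not remove existing provirus or explain the negative donors. Neither seems likely to hide a common infection. The faint human bands are ordinary mispriming on abundant genomic DNA.

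I would take this as a sound negative: no detectable XMRV DNA in either group, at a demonstrated sensitivity of one control cell in 10,000, and no evidence of association with HIV-1. The approximate 95% upper limits on detectable prevalence are 1.7% for patients and 5.5% for donors. Rarer infected cells or infection confined to other tissues aren't excluded, but the result fits XMRV's established origin as a laboratory recombinant.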